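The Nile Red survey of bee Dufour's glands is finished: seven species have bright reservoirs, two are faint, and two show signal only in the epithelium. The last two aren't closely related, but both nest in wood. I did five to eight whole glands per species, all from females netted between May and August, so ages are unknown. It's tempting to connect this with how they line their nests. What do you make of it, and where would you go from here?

The nesting idea is plausible, but I'd score the two dark and two faint species as unknown until you've stained opened glands. An intact wall may keep dye out in one species while others stain well. Epithelial signal doesn't show that Nile Red crossed the cuticular lining, and replicates would share the same barrier.

Many ground-nesting bees waterproof their brood cells with Dufour's secretion, and wood nesters may need less of it or use other materials. Two unrelated species are encouraging, but they represent at most two independent origins, and the pattern weakens if any of your bright species also nest in wood.

The main biological alternative is reproductive state. Reservoirs fill and empty with nesting activity, so young or spent females could show only epithelial signal. Consistency across five to eight females argues against that if their dates were well spread, but much less if they were caught together. Nile Red can also miss polar secretions, and contents can leak during dissection or be extracted by solvents.

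I'd start with what you already have. Plot each female's signal against collection date, and score wing wear, mandible wear and ovary development if you kept the bodies. Check any transmitted-light images for whether the dark reservoirs are distended or collapsed, and measure gland size relative to intertegular distance. Collapsed reservoirs suggest timing, leakage or low output, while full ones suggest different chemistry or poor dye entry.

Next, collect five to ten pollen-carrying females of each dark or faint species, plus a bright one, so that all are actively nesting. Nick a few glands of each before staining, confirm that contents remain, and image near the opening in both yellow and red emission, since epithelial signal may simply be membranes. Signal appearing after nicking points to poor access. Score neutral lipid as undetectable only if exposed contents stay dark with Nile Red and a second dye, such as BODIPY 493/503, and DIC shows nothing resembling the bright species' secretion.

Extract the other glands individually in hexane for GC-MS, with an internal standard and solvent blank. Analyse brood cell linings alongside, with unused nest material as a control. Finding gland compounds in the linings of bright species but not those of the wood nesters would be much stronger evidence.

If that holds, add independent pairs of related wood and ground nesters, which will tell you more than extra individuals will.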